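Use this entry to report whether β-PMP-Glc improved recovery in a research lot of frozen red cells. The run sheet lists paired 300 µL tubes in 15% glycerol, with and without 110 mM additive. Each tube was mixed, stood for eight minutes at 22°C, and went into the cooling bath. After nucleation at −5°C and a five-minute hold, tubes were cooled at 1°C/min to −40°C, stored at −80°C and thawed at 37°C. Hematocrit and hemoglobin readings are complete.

The detail that matters is that every tube had eight minutes at room temperature. This glucoside can push recovery below glycerol alone when cells are kept on ice after mixing or frozen without a pause. Here they received the full dose within the useful 5–10 minute window, so that concern does not arise. Carry out the ordinary paired comparison.

1. Convert each hematocrit to a fraction, because the calculation uses it to correct for the volume occupied by cells.
2. Compute percent integrity as 100 × [1 − (1 − hematocrit) × supernatant hemoglobin / total hemoglobin]. This gives the share of hemoglobin still inside cells.
3. Subtract each control from its treated partner. Their handling was the same, so the difference estimates the additive's effect.
4. Report the average difference and its uncertainty as they stand. Even a disappointing value gives no reason to blame a missed incubation.
5. Limit the conclusion to this lot and protocol, because integrity at thaw does not establish survival through glycerol removal or suitability for transfusion.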